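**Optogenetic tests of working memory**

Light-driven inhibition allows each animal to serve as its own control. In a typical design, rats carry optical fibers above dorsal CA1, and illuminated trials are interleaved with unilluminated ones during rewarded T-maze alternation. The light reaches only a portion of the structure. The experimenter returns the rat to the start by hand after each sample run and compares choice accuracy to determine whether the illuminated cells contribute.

Incomplete silencing can go undetected when rats recognize arms by appearance or texture, even after wiping. The design should therefore pair standard trials with rotated ones, which make every maze-bound cue unreliable.

Between runs, lift the rat and turn a symmetrical cross maze 90° or 180°, mixing angles and directions unpredictably. Re-form the T with its stem at the original room position, and reward alternation in room coordinates. Provide at least four rotation sessions without inhibition first. This advice extends limited chemogenetic evidence, so confirm that tethered controls perform well above chance.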